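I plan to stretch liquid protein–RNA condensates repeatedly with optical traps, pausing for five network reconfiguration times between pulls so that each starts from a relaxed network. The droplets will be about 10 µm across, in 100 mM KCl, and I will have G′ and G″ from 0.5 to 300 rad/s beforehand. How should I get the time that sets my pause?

Getting one time from two curves takes a model, and if you dictate its structure wrongly, the estimate bends to compensate. Growth rates inferred from a frozen cell family tree can be far too high, possibly because the fit cannot move misplaced cells and moves division dates instead.

Your tempting shortcut, the inverse crossover frequency, dictates a single mode. It tracks fast conformational motion once that contributes more than about a quarter as much viscosity as the network. Equally viscous modes at 20 and 400 ms give about 22 ms, so you would pull again on a stressed network.

Fit both moduli together to two Maxwell components, check that the second is warranted, and use the slower time. In that example, pause for 2 s instead of 0.11 s. Since the fitted time can be quite uncertain, multiply the upper end of its bootstrap interval by five.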